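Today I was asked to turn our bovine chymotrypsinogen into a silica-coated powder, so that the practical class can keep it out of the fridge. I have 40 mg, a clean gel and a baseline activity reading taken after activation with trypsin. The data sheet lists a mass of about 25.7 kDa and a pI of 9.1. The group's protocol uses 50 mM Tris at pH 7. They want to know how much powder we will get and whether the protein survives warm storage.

The buffer is the first thing to settle. Tris at pH 7 can give next to no filterable material when the whole protein is acidic or near neutral, probably through weak attraction to anionic silica. That is when I would reach for glycine. This protein has an overall pI of 9.1 and will be positively charged in the reaction, so it is just the kind that the usual buffer suits. I will follow the group's protocol.

I will begin with the routine 1 mL check, using protein at 1 mg/mL in 50 mM Tris at pH 7 and a blank without protein. Both get prehydrolysed tetraethyl orthosilicate at 1:50. After one hour I will centrifuge at 14,500 × g, wash with water and measure the protein in the supernatant and wash. Dividing their combined protein mass by the input and subtracting from one gives capture.

Once that is confirmed, I will run 30 mg the same way and keep the remainder for controls. I will collect the solid on a 0.7 μm glass-fibre filter, assay the filtrate, wash the solid and dry it for 24–48 hours. At roughly 2.5–3.5 mg of powder per milligram of protein, I can tell them to expect about 75–105 mg.

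To get the protein back, each milligram of powder needs one hour in 1 mL of equal parts 50 mM Tris at pH 7 and 190 mM sodium fluoride at pH 2.9, followed by buffer exchange. Acidified fluoride calls for hydrofluoric acid precautions, so trained staff must do this before the class. I will budget 0.27 mg of protein per milligram of powder and check actual recovery against input.

Finally, I will hold powder and untreated solution at 37 °C for seven days, with separate portions at 95 °C for 2.5 hours. SDS-PAGE, circular dichroism, light scattering and activity after activation will show how each compares with unstressed protein.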